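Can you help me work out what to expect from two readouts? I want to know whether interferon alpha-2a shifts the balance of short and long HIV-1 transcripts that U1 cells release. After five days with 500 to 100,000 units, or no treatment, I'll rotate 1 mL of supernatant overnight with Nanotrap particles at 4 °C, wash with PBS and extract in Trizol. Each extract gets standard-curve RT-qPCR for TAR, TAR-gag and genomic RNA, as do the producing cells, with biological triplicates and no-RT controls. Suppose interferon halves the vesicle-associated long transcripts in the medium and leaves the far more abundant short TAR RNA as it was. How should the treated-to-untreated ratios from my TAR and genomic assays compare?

I start with what each assay counts. TAR sits in long transcripts as well as short ones, so its assay reports their sum. If long RNA were, for illustration, 5% of that total, halving it would give a ratio of 0.975.

Standard RT-qPCR relies on accessible templates, whereas short TAR is a tight hairpin without a poly(A) tail. I would therefore use TAR-specific priming. Inefficient copying would then affect both arms similarly, and would have to nearly erase the short RNA's large excess to matter.

I also wonder about virions, which Nanotrap particles can capture. They would pull the genomic ratio towards their own response to interferon. Unstimulated U1 cells produce little virus and interferon tends to suppress its release, so I doubt they would reverse the comparison, though p24 in the captured material would help gauge their share.

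Finally, vesicle number could change, but your supposition already concerns amounts in the medium. Counts would matter only for a claim about packaging per vesicle.

I would expect a TAR ratio close to 1 and a genomic ratio of roughly 0.5, with TAR-gag also falling. That would mean about a doubling of short relative to long released RNA.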